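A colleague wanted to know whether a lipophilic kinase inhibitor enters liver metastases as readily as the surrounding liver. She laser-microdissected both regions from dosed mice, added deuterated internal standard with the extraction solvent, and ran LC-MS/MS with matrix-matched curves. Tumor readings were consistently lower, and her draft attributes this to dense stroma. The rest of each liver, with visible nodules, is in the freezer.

The stromal explanation is premature, because the same pattern would appear if the procedure recovered less drug from tumor. Her standard arrived after the sections had sat on the microscope, and it was never bound within the tissue. Neither it nor the curves can expose those losses. Consistency between mice establishes only precision.

The frozen livers provide the missing reference. She should cut out nodules by hand, trim off adjoining liver, and homogenize tumor and liver separately. For each mouse and tissue, she should divide the microdissected concentration by the homogenate concentration. The geometric mean of these ratios, with its confidence interval, gives that tissue's factor f.

The corrected tumor-to-liver ratio is the raw ratio × f(liver) / f(tumor), and its interval must reflect both factors. Equal factors would leave her comparison intact, while unequal ones could erase or invert it. Whole nodules only approximate the regions she captured, which deserves a mention.

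Until then, the draft should say that the inhibitor reaches both tissues and that their relative concentrations are unresolved.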